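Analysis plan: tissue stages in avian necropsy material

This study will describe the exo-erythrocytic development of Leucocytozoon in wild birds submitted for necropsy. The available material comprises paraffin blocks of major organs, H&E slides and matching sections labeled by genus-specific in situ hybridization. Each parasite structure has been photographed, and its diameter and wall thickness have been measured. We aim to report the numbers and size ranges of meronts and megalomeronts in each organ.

Size and wall thickness will not determine stage, because a vessel filled with meronts can imitate one megalomeront. Large walled structures will undergo serial sectioning and smooth muscle actin staining. Wall labeling together with vascular anatomy, including a cellular lining, erythrocytes in an intact lumen and branching, will define an intravascular meront cluster, whose diameter will be tabulated separately. Megalomeronts will require a single enlarged host cell with a greatly enlarged nucleus. All others will remain unstaged. Since these criteria are unvalidated, we will check each assignment in neighboring sections.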